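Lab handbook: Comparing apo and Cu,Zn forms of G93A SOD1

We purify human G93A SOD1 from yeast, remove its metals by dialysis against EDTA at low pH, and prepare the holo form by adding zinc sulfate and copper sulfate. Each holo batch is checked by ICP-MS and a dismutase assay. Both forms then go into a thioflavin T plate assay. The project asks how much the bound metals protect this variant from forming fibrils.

1. Reserve protein before stripping, and measure its metals. This sample bypasses reconstitution, but its copper sites may be underfilled.

2. Compare thiols in reserved, apo and holo samples, because added copper can irreversibly oxidize cysteine while ICP-MS and activity look perfect. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours), then run SDS-PAGE. Each label raises the band. Judge against the reserve, since buried cysteines may label incompletely.

3. If labeling falls, look for +32 or +48 Da by intact mass spectrometry. Reduce, remove the reductant and relabel to test reversibility.

4. Shake holo and reserved protein with a Teflon bead at 37 °C in 1 M guanidine, pH 3, well beyond the usual 10 to 35 hour lag. Include re-stripped holo protein. These controls matter because reconstituted SOD1 can resist aggregation even where cell-metalated SOD1 aggregates, although oxidation is not the proven cause.

5. Credit the metals only if thiols survive and stripping restores aggregation. Otherwise, compare reserved with apo-protein and report occupancy, to avoid overstating protection.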